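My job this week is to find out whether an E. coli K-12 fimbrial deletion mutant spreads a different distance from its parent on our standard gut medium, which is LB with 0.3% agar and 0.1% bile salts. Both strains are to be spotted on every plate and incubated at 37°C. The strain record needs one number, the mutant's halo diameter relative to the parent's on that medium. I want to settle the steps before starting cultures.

Bile in swim agar makes me pause, since this much can soften the gel and give larger halos. If I were comparing plates with bile against plates without it, I would check their firmness and try extra agar to close any gap.

But both of my strains sit in the same plate, and each is compared only with its neighbour. They meet the same firmness, the same surface and the same bile concentration. There is no second gel to match, and adding agar would only take me away from the medium I was asked about.

So the usual procedure will do.

First, I'll grow several independent cultures of each strain to the same phase and adjust them to equal density, so that neither has a head start.

Second, I'll pour equal volumes from one batch on a level bench and let all the plates set for the same time.

Third, I'll spot equal volumes of mutant and parent at equal distances from the centre, leaving room for both halos. I'll alternate their positions between plates.

Fourth, I'll incubate the plates upright together and measure before the halos meet or reach the wall, averaging two perpendicular diameters for each.

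Fifth, I'll divide the mutant's diameter by the parent's within each plate, then summarize those ratios across independent cultures with a confidence interval. Pairing this way keeps ordinary variation between plates from being mistaken for a strain difference.

The number will describe relative spreading on this medium, which is what the record asks for. If someone later wants to know why the strains differ, should they differ at all, growth curves and filming would be the next job.

I'll make the standard recipe as written and report the paired ratio.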